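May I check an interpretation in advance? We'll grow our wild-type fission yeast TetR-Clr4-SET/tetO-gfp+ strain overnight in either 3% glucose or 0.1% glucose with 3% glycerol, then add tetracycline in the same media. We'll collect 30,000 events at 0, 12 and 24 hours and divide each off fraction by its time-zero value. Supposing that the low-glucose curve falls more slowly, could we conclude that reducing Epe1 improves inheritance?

Look at what the overnight step does: it lets the two cultures arrive at time zero by different routes. Normalizing makes any two curves start at one, but it cannot make the underlying material alike. If one group has already lost its least stable members, for example, the remainder may look impressively durable.

Your low-glucose denominator could represent just such a selected group, and those cells will also divide less in 24 hours. Either could flatter retention, leading you to claim better memory without any improvement per division.

So no, that curve wouldn't suffice. Low glucose, like git3Δ, weakens silencing at this reporter before tetracycline, even though both increase spreading at a native boundary. Neither is a stand-in for epe1Δ, which starts silenced. The cause is unknown and the evidence thin, so measure the shift in your own strain.

Before releasing anything, overlay the untreated distributions with an unsilenced control, using an off gate fixed at the 99th percentile of GFP-negative cells. If the baselines match, use your ratio and plot it against doublings too. If low glucose shifts the baseline, show the raw distributions, report weaker initial silencing, and state that its effect on inheritance remains unresolved.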